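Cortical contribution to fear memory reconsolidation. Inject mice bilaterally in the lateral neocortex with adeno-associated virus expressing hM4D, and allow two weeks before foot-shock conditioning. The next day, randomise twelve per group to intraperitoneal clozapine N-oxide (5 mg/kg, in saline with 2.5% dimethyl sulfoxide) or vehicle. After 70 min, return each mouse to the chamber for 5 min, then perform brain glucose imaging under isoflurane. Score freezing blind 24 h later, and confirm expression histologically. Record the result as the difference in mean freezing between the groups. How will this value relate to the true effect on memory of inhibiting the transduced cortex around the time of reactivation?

Let's list what separates the groups. Both have the virus, surgery, solvent, reactivation and anaesthesia. Only one has clozapine N-oxide, so our difference contains receptor-mediated inhibition plus anything the drug does by itself.

Could the drug alone cause amnesia? Some converts to clozapine, which can affect arousal and movement. But a single 5 mg/kg dose yields low clozapine levels, and we score freezing a day later, after it has largely cleared. To mislead us, that exposure would have to disrupt an established memory lastingly, which is possible but unlikely. Giving the drug to mice with a control virus would check this directly.

We should also ask whether inhibition has faded by 70 minutes. These receptor effects generally last a few hours, so they should cover reactivation and early restabilisation. Isoflurane is shared, and would distort the comparison only by strongly impairing memory itself or interacting with inhibition, neither of which is especially likely with a brief scan.

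We can therefore expect the freezing difference to approximate the true effect of inhibiting the transduced cortex, within sampling error and without substantial systematic bias. Lower freezing after the drug would indicate that activity there around reactivation supports later memory, although this window includes both retrieval and reconsolidation.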